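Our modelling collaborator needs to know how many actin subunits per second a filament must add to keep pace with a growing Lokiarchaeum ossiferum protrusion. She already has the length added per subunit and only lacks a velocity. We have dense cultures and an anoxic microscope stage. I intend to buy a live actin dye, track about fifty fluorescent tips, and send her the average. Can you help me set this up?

Send her a velocity from unstained cells filmed by phase contrast. The dye that works here, original SPY650-FastAct, slows extension by something like half, and her answer would shrink by the same factor. That factor is poorly established, so do not simply double a stained speed. Divide the unstained length change by time, then by length per subunit.

To confirm that growing protrusions contain actin, stain a parallel aliquot at 1:1,000 for three hours or longer. Do not substitute FastAct_X or SiR-actin, which scarcely label this organism despite their usefulness in eukaryotes.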